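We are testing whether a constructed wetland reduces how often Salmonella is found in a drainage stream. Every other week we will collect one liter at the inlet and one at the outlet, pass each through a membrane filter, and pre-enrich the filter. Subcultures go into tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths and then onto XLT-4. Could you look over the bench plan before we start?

Add a plate streaked straight from each pre-enrichment. Filters collect the same waterborne cells that swabs do, and those cells can fail in both broths while remaining culturable, possibly because of stress. If that happens more at the outlet, you will credit the wetland with removal it never achieved.

1. Shake each filter in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Streak this onto XLT-4. On the same day, transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV.
3. Incubate the broths for 20–24 hours at your usual temperatures, then plate them separately.
4. Read all plates after 24 and 48 hours at 37°C, and confirm purified suspects by PCR or agglutination.
5. Accept a confirmed isolate from any route. Report "not detected" only when all three fail.

Keep the broths, because the direct plate is only a supplement. Its support comes from limited work with creek swabs, so tally the filters positive by that plate alone, separately for inlet and outlet.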